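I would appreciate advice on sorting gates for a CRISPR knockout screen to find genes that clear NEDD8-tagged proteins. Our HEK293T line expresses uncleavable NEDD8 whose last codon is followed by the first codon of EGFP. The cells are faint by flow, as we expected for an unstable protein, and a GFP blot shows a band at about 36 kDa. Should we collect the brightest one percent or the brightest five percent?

Rebuild the reporter with a linker before choosing either gate. In mammalian cells, EGFP placed immediately after non-cleavable NEDD8 is almost nonfluorescent. A knockout could raise the protein considerably without moving the cell into your gate. Your band shows that the fusion is intact, but the faint signal may come largely from traces of cleaved GFP.

Insert eight residues between the domains, and try two different linkers if you can. This can bring back fluorescence while leaving turnover rapid, although it is not established for HEK293T.

To qualify the new lines, force accumulation with the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. Include untreated cells and a destabilized GFP known to fluoresce. Analyze each sample by flow and on a shared blot in its linear range, then divide the drug-induced increase in mean fluorescence by the increase in band intensity. A ratio severalfold below the reference calls for another linker.

Next, blot a cycloheximide chase to make sure the protein still disappears quickly. You can then set gates using the treated and untreated distributions. If autophagy genes fail to score, test that pathway by blot before excluding it.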